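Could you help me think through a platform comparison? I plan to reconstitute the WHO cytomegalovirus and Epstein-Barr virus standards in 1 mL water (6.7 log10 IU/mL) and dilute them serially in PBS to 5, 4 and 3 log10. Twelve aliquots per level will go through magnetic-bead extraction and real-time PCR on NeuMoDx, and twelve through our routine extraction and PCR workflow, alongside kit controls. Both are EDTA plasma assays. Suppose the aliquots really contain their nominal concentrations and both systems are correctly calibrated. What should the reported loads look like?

Let's start with what these assays were built on. Their calibration assumes that DNA is released, captured and amplified about as efficiently as it is from EDTA plasma. We are offering them cultured virus in PBS, so which properties of plasma might we miss?

One is protein, which limits losses to plastic and can affect recovery during extraction. We have stipulated that the aliquots contain their nominal concentrations, so losses during dilution are already excluded. Once extraction starts, the reagents supply the lysis and binding conditions. PBS resembles plasma in pH and salt content, although its extra phosphate could compete with DNA on some bead surfaces. To shift a result by 0.5 log, we would need a threefold change in recovery. That is possible with a particular chemistry, but a smaller shift is more likely, and the internal controls should help reveal a large loss.

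What about removing plasma's EDTA and inhibitors? Washing normally removes most of these anyway, so PBS has little inhibition to relieve. EDTA also protects DNA from nucleases, but clean PBS contributes essentially none. We therefore have little reason to expect substantial over-reading or degradation.

Could a modest loss leave us short of template? At 3 log10 IU/mL, a few hundred microlitres contains hundreds of IU, so we should still detect it consistently, though with more scatter.

We should therefore expect both workflows to report close to 5, 4 and 3 log10 IU/mL for both viruses, with roughly one-log steps and means within a few tenths of a log of nominal and of each other. If one shows a consistent offset near 0.5 log or more, we should repeat that level in negative EDTA plasma before blaming calibration. Agreement on patient specimens would still need its own comparison.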